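Plant virologists count the genomes that found an infection in a cell by asking how often two reporter colours appear together. For unknown reasons, the colours can contribute unequally. If you insist on equal shares, the calculation blames the shortage of two-colour cells on having too few founders.

Simulators meet something similar when drawing a smooth free energy curve through noisy points. Set the noise to sampling error alone, leaving no room for an imperfect model, and the curve turns wiggly to chase every residual. In both cases, an untested setting distorts the number being estimated.

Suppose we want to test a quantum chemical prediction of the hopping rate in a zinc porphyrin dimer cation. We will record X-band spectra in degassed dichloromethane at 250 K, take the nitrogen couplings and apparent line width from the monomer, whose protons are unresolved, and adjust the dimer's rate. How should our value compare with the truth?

Again we have declared one quantity known, leaving another to soak up any mistake. The width corresponds to the colour share or noise level, and the rate to the founder count or smoothness. Hopping averages the protons buried in that width, so our simulated lines will be too broad. Theory predicts a poor fit or an excessive rate, and we might reject a sound calculation.

Even a lovely room-temperature fit with halved nitrogen couplings and unchanged widths establishes neither negligible protons nor the fast limit. Proton narrowing probably just offsets hopping broadening. Those other fields can estimate the doubtful setting within their fits, but we need another experiment. Measure the proton couplings by ENDOR, exchange the largest explicitly, refit the monomer's residual width at 250 K with them included, and only then fit the rate.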